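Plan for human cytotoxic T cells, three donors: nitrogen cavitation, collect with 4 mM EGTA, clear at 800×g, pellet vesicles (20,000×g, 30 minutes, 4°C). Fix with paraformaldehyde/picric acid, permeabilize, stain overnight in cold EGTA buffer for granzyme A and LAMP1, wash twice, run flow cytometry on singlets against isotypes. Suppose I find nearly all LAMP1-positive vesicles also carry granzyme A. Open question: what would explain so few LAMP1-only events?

Nitrogen cavitation breaks the plasma membrane while leaving most organelles intact. The 800×g spin removes nuclei and unbroken cells, and 20,000×g brings down lysosome-sized vesicles. LAMP1 marks the membranes of late endosomes and lysosomes, while granzyme A sits in the lumen of lytic granules. In cytotoxic T cells, these granules are themselves secretory lysosomes, carrying LAMP1 and acid hydrolases alongside perforin and granzymes.

Could separate, granzyme-free lysosomes have fused with granules during preparation and made the double positives? Fusion needs active tethering and SNARE machinery, and is supported by warmth, cytosolic factors, ATP and local calcium. Here the cytosol is diluted, EGTA chelates calcium, and the vesicles are packed together only at 4°C. They are fixed before the overnight stain, so that long step offers no opportunity. To erase a sizeable LAMP1-only population, nearly every member would have to fuse under these conditions, which is implausible.

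The explanation is that most of the lysosomal compartment in these cells doubles as the store for cytotoxic proteins. Granzyme A is sorted there, largely by the mannose-6-phosphate route that also delivers lysosomal hydrolases, so the two markers naturally end up in the same organelles. The few LAMP1-only events would fit late endosomes, lysosomes with little granzyme, or granules that lost their contents. Agreement across the three donors would indicate that most recovered LAMP1-positive vesicles are granzyme-bearing secretory lysosomes.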